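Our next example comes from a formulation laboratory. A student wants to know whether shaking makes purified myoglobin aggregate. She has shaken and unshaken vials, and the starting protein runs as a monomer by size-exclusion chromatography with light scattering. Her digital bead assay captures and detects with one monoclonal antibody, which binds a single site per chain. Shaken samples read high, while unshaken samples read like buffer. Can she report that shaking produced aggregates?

Recall when this design misleads. A protein such as p53 normally assembles into dimers and tetramers, so even its healthy form can bind the same antibody twice. There you would test a detector specific for unfolding.

Her myoglobin, however, starts as a monomer. Once the bead occupies its only epitope, nothing remains for the detector, so a signal requires chains to have joined together. The quiet unshaken samples agree with that reasoning. She should keep her antibody pair, compare replicate vials at equal protein concentration, and report that shaking caused aggregation.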